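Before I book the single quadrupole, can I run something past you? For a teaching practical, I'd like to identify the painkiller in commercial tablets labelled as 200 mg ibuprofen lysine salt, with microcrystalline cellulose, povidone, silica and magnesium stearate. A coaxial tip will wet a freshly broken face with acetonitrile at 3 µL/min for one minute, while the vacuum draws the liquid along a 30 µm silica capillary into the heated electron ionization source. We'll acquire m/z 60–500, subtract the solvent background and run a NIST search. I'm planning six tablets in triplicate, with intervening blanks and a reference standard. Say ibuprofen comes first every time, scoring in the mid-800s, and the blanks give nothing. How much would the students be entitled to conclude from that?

With no column, the spectrum is the sum of whatever dissolves at the tip, travels down the capillary and vaporises in the source. Electron ionization then fragments those molecules reproducibly, which is what makes a library search possible. Ibuprofen from the salt will be seen as the neutral acid, with its molecular ion at m/z 206 and fragments including 163, 161, 119 and 91.

So could the excipients add enough ions to mislead the search? They would have to reach the gas phase in amounts rivalling the drug. Cellulose and silica don't dissolve in acetonitrile, and magnesium stearate barely does. Some povidone might dissolve, but it is a minor ingredient and an involatile polymer, so I'd expect a little background at most. Substantial extra ions would also drag the match down, and they would hardly assemble ibuprofen's pattern by accident. Mid-800s is a good match, and getting it in all eighteen runs says any interference is too small to matter. The empty blanks exclude carryover and solvent contamination, while your standard shows what authentic ibuprofen looks like on that instrument.

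With the spectra agreeing with that standard, the students can conclude that all six tablets contain ibuprofen and that the method identifies it repeatably without sample preparation. That identifies the painkiller itself, while the 200 mg dose and the lysine salt form remain information from the label. Go ahead and book it.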